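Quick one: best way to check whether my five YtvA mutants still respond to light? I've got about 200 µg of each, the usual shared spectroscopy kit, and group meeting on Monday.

Use UV-visible absorbance. Dilute each mutant to about 20 µM in a 100 µL microcuvette, which takes roughly 60 µg of full-length YtvA. Scan from 250 to 550 nm, illuminate with a blue LED for 30 to 60 seconds and rescan immediately. A responsive protein loses its structured 450 nm band and gains one near 390 nm. No flavin band beforehand suggests poor cofactor loading.

Keep the samples dark overnight first and include wild type if you can. YtvA takes hours to recover fully, so for rates, rescan every ten minutes or follow all five at 450 nm in a plate reader. The samples are reusable.

On Monday, describe this as intact photochemistry, since a mutant can bleach normally and still fail to signal.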